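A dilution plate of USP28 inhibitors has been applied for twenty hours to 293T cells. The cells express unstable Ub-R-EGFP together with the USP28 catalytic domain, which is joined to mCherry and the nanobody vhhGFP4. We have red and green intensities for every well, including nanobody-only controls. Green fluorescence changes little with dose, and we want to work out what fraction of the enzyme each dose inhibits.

First weaken the nanobody with R35Q, then repeat the titration. To see why, approximate fluorescence as F = B + C(1 − i), where B is signal without catalysis, C is the additional catalytic rescue, and i is fractional inhibition. Complete inhibition removes only C/(B + C) of the signal. Tight tethering can make B nearly the whole signal, well above nanobody alone, so subtraction leaves mostly noise. R35Q shrinks B while retaining recruitment, which enlarges C. Measure B with a catalytically dead R35Q fusion at matched mCherry. Once active and dead separate clearly, i ≈ (untreated − treated)/(untreated − dead).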